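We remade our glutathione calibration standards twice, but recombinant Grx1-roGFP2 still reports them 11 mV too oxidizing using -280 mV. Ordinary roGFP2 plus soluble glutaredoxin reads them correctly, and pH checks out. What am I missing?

You're most likely using the wrong midpoint for your construct. The -280 mV figure is a consensus value for roGFP2 that is usually carried over to the fusion, but Grx1 on the N-terminus can lower it by about 10 mV, and your data would fit about -291 mV. Soluble glutaredoxin only speeds up equilibration, whereas a tethered domain and linker can also change the relative stability of the oxidized and reduced sensor. Your plain roGFP2 control largely clears the standards, so don't make them a third time.

The exact shift isn't settled and may vary with the linker, so measure your own with a side-by-side titration of both sensors at eight to ten potentials from about -320 to -250 mV, under nitrogen at a fixed temperature. Rule out three lookalikes in the same run.

- The fusion's endpoints could be off. An incompletely oxidized reference makes the samples read too oxidizing, so desalt away storage reductant and check that more diamide or DTT no longer moves either limit.

- The ratio conversion could be wrong. Use the fusion's own oxidized/reduced 488 intensity factor, measured at equal protein concentration with the same settings. An error in that factor produces a constant millivolt offset that looks exactly like a midpoint shift. For a 405/488 ratio, it should be well below one.

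- The fusion might not have equilibrated, if its Grx domain is inactive and it started out oxidized. Add your soluble glutaredoxin and see whether the offset disappears.

Start the fusion from both reduced and oxidized stocks, and calculate oxidation from the 488 intensity alone as well as from the ratio. If those all agree and the curve is parallel to plain roGFP2 but 11 mV more negative, the shift is real. Repeating it in reduced/oxidized DTT buffer gives you a check independent of glutathione.

In that case, sequence the plasmid to exclude a variant, then use your fitted midpoint and report its pH and temperature. Differences between samples that you've already measured with the fusion won't change.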